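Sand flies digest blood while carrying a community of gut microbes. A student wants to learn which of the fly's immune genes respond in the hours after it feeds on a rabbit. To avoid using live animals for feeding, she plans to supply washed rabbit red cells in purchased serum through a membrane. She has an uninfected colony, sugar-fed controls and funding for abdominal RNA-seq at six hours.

**1. Most people would first compare the membrane-fed flies with the sugar controls. What could that miss?**

Purchased serum may already be heat-inactivated. Heating disables components, including complement, that could otherwise act in the gut. A gene that responds to a real bite might then appear unchanged, however many replicates she sequences.

**2. How should she arrange the experiment?**

She should obtain serum confirmed as unheated and split each donor's supply. One half gets 56°C for 30 minutes, while the other stays fresh or promptly frozen. She checks complement activity by hemolysis assay, mixes each half 1:1 with the same cells and feeds both alongside sugar. She starts with at least four pools of five abdomens per group.

**3. What can she conclude from each comparison?**

Unheated versus sugar best represents natural feeding, unheated versus heated isolates heating, and heated versus sugar applies only to processed food. Each needs a confidence interval. The concern comes from limited mosquito evidence, so the second contrast tests whether it holds in sand flies. A difference would not prove complement responsible, since heat alters other components too.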